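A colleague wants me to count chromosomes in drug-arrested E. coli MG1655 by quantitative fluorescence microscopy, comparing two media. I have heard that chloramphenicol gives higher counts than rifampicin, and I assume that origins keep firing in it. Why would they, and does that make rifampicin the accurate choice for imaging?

I'm getting ahead of the evidence. Counts do run higher with chloramphenicol, sometimes by a quarter, and changing instruments won't remove extra DNA. Continued firing is my best guess, perhaps helped by nearby transcription, but rifampicin might instead abort young rounds, so I can't call it more accurate. With labs reporting different outcomes, I'll split three cultures between the drugs, include cephalexin, and compare mean counts under my microscope. Unless they agree, I'll use rifampicin for both media, confirm that replication finishes, and label the counts with the drug.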